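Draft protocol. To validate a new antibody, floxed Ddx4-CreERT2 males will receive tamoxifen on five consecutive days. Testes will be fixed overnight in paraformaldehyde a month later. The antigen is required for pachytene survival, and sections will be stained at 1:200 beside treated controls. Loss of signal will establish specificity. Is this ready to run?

Comments. One final observation must stand for a whole month, and passing effects can subside unseen. Insect feeds that heat themselves on different schedules can match at harvest despite very different temperatures midway.

Here, deleted spermatocytes may be gone by fixation. Those that escaped deletion would stain, and a good antibody would be rejected.

Revise the timing. The antigen can disappear within days without cell division, and the negative fraction then declines as deficient cells die unreplaced.

1. Fix testes 0, 2, 4, 6 and 8 days after the last dose.
2. Count pachytene cells per tubule, and score antigen loss, ideally with an independent antibody.
3. Validate on the earliest day when most are negative and counts are near control values.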